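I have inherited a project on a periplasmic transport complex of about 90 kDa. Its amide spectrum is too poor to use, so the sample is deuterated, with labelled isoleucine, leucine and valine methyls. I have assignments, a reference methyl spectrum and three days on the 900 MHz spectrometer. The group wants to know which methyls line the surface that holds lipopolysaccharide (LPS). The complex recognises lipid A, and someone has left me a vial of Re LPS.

That vial holds rough LPS, which has the right lipid but disperses poorly. Methyl detection cannot make up for ligand that never reaches the protein. In fast exchange, Δδ = Δδmax × [L]/(Kd + [L]), and only free, accessible ligand counts towards [L]. I could see nothing, even with detergent.

So I will begin with purified smooth LPS, whose hydrophilic O-antigen helps it disperse without having to touch the complex. I will add 0.1 mg/mL in matched, detergent-free buffer, then divide each methyl intensity by its reference value. I will repeat that check at every addition, since some proteins lose whole domains from the spectrum around 0.2–0.5 mg/mL, probably on slowly tumbling micelles. That would not locate a site.

If intensities hold, I will continue to about 0.8 mg/mL, expecting small shifts, no plateau and no Kd. Then I will look for clustered methyls on the entire assembly, including its interfaces.

Support for this choice comes from one transport system and one serotype, so I should confirm that my shifts grow with dose.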